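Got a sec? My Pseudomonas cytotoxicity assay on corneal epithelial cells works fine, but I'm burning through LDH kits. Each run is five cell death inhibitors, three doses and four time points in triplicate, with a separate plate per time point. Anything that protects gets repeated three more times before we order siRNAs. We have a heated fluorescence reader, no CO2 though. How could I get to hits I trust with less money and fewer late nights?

Switch to kinetic propidium iodide readings, so one unattended plate covers every time point.

- Use about 1 µg/mL dye in phenol red-free, low-bicarbonate medium with 25 mM HEPES, in sealed black, clear-bottom plates.
- Read from below every 15 minutes at 37 °C, around 535/617 nm.
- Your 45 treatment wells leave room for uninfected, infected vehicle, top-dose inhibitor-only and Triton controls.
- Validate once against LDH, checking that uninfected cells tolerate the reader.

Rank by area under the curve, then repeat only each hit's best dose, aiming for three independent runs in total. Save LDH for final confirmation. Before ordering siRNAs, check that hits don't simply slow bacterial growth, and try an unrelated inhibitor of the same target.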